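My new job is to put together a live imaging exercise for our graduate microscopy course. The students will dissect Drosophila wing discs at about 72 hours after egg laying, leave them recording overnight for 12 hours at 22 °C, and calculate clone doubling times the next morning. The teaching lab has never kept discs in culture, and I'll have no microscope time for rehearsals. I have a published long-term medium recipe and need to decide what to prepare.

I'll put adenosine deaminase in the medium at 8.3 ng/ml and leave methoprene off the order. The recipe alone would be the easy choice, but working experience with discs this young favours adding the enzyme, whereas methoprene hasn't noticeably helped. Better handling or medium batches might account for that experience, but when there's no chance to compare, including the enzyme is the sensible default.

On the day, I'll dilute Roche 10102105001 to 10 µg/ml and pipette 41.5 µl into 50 ml of medium. The lot and specific activity go on the preparation sheet.

Students will measure volumes, since footprints can miss growth when cells get taller. They'll average three consecutive frames per hour, plot ln(V₂/V₁)/(t₂ − t₁), and divide ln(2) by the steady rate to get a doubling time. Around eight hours would be good.

If curves flatten, I won't let them conclude that discs naturally stop. I'll have them design the follow-up, with siblings in enzyme or vehicle, one medium batch, two days, and growth compared at 8–12 hours.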